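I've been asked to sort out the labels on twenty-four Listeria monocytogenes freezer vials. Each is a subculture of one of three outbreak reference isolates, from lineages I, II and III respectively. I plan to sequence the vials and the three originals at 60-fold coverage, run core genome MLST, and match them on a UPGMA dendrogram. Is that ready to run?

I'd be inferring origin from overall similarity, which goes wrong when a group's internal differences rival its distance from outsiders. Among PFGE-matched outbreak isolates, UPGMA can attach an unrelated one ahead of a divergent true member, so that job needs neighbor-joining clades and whole-genome confirmation.

That error requires a close outsider, though, and my only candidates come from three different major lineages. They will differ at most core loci, over a thousand, whereas a subculture should differ from its parent at a few at most. Uneven rates can't bridge that gap, so every vial should join its own original long before any groups merge. I'll run UPGMA as planned and label the vials from the three clusters.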